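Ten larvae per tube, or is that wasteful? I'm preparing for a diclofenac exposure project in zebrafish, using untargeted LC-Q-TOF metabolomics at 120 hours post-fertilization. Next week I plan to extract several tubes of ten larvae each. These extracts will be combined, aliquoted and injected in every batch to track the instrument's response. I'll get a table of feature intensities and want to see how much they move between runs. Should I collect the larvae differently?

Pooling costs you something when the tubes are biological replicates and you want to relate metabolism to each animal's condition. It averages severely abnormal larvae with the rest, and one larva can give about as many filtered features as ten, though labs differ on that and you would check it for your study samples.

These tubes, however, are for tracking the instrument. A technical reference should be the same mixture every time, which is just what pooling provides. Combine the extracts as planned, dilute to one larva equivalent, and run aliquots in every batch.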